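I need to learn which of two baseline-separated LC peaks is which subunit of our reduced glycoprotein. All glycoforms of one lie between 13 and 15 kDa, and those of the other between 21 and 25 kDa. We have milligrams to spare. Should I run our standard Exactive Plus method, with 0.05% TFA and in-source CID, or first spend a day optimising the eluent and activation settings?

Sensitivity would be the common concern, but with milligrams available you can load enough to see both subunits.

Your method does leave an additive's removal to the source, and weakly bound molecules persist wherever too little energy reaches them. On this instrument, TFA adducts can stay around 30% even at 100 V, while 10 eV in the collision cell leaves around 3%. People counting glycoforms need that improvement, because satellites look like additional forms.

To mislead you, though, the added mass would have to carry one subunit into the other's range. Three TFA molecules add about 342 Da, and your ranges are 6,000 Da apart. You will probably have adducts, and they can't change the assignment.

Run the standard method, sum the scans across each LC peak, and assign each by its deconvoluted mass range.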